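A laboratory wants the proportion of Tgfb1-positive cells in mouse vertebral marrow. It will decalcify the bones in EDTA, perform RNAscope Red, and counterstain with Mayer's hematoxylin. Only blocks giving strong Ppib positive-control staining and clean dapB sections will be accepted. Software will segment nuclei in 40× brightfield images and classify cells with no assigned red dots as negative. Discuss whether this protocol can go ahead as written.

Model answer: The obvious concern with bone is RNA damage during decalcification, but the requirement for strong positive-control staining already addresses it.

A less obvious feature is that the stain used to find each object occupies the same space as the signal used to classify it. Where one covers the other, the detection limit varies from object to object. Those with plenty of signal or clear space are classified correctly, and errors collect among the rest. Automation cannot be relied on to recover contrast that the image barely contains.

Here hematoxylin locates the cells, but it also darkens almost the whole area of the small, closely packed ones. Megakaryocytes will pass easily while many weaker neighbours fail. The reported proportion will be too low, and expression will seem more specific to one lineage than it is. Good controls do not exclude this, since an abundant control transcript can be visible where a sparser target is hidden.

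The imaging step must therefore change. Brightfield alone misses RNAscope Red signal in counterstained marrow, and no cell should be called negative until the precipitate's own fluorescence has been examined. The laboratory should acquire a TRITC/Cy3 image of each field on the same slides, keeping brightfield for outlines and giving the software the fluorescence image for dot counting. Intensity, size and dots-per-cell thresholds should come from dapB sections photographed at identical settings. As these thresholds are safeguards that still need validating, it should confirm that its conclusion survives modest changes to them.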